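Dear student,

A flask of Rhodopseudomonas can grow in kanamycin while holding fewer resistance plasmids than chromosomes. Most of the bacteria apparently lack the plasmid, possibly because the drug kills too slowly to remove them. The wider point is that continued selection guarantees only survival, and survivors need not retain what you started with.

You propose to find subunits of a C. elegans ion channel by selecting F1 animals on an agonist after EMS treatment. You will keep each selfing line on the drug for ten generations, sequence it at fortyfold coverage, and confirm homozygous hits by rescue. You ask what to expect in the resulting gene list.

Your plan likewise trusts selection to preserve a genotype, although descendants that survive without its costly parts will tend to take over. Your agonist corresponds to the kanamycin, and a mutation in an essential subunit to the missing plasmid.

Two recessive loss-of-function mutations in one complex can protect a doubly heterozygous F1. If one protects by itself when homozygous, the partner becomes expendable. With nothing maintaining a lethal partner, only about 0.2% of fertile animals carry it after ten generations. So expect convincing single genes, with essential subunits possibly missing. The evidence is too slight to say how often.

Changing antibiotic can help the bacteria, but your homozygotes would be truly resistant, so better killing is no answer. Freeze each founder's first brood, and sequence that stock, unbackcrossed, alongside the parent. Keep heterozygous calls, however cleanly the later line breeds or is rescued. If a recreated hit fails as a heterozygote, test it together with candidate partners, and maintain any lethal or sterile ones over a balancer.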